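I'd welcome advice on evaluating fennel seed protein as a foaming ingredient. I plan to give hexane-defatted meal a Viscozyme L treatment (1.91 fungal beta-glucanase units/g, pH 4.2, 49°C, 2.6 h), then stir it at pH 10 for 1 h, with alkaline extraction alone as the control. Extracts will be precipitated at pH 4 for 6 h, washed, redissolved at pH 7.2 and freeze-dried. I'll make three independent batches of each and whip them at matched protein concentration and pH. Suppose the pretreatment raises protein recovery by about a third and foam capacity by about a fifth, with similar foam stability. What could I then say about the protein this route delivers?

The obvious reading is that the pretreatment gives you more protein, and that this protein foams better. Viscozyme breaks down cell-wall polysaccharides, which should help alkali reach the protein. Because you whip at matched protein concentration and pH, the extra foam cannot simply reflect the higher yield.

Could the warm, acidic step be cutting the protein up, so that you are really whipping fragments? Chemical hydrolysis of peptide bonds is negligible over 2.6 hours at pH 4.2 and 49°C. Protease activity from the seed or the enzyme preparation could cause some clipping, but extensive digestion would produce small peptides that mostly stay dissolved at pH 4 and leave with the supernatant and washes. That would tend to lower recovery and weaken the foam, whereas you would have higher recovery and similar stability. Limited clipping might contribute to the foaming gain, but it would then be a property of the ingredient this route makes, and the comparison would still be valid.

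The straightforward reading therefore holds. Provided the differences exceed the scatter among your three batches, you can say that Viscozyme pretreatment recovers about a third more fennel protein than alkaline extraction alone, as an isolate with about a fifth greater foam capacity and comparable foam stability under your whipping conditions.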